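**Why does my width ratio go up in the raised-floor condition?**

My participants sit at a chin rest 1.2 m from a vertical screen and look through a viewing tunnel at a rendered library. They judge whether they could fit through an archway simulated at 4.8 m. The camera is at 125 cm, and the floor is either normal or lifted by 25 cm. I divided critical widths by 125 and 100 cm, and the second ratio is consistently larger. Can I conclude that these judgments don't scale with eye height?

**Best answer**

Measure where each participant sees their own eye level in each version of the library. Your 125 and 100 cm assume it coincides with the vanishing point. It can lie well above or below that, and it may follow your floor up by something like 6 to 12 cm. Your second denominator would then have shrunk too much, inflating the ratio.

Put people back in the chin rest, hold the archway at 90 cm, and have them move a thin line to eye level. Collect eight settings per floor, four starting at each screen edge, top and bottom. Randomize the scenes and include an empty screen as a bias check.

Measure from the archway's base in the relevant version up to the mean line. Multiply by simulated distance over screen distance, which for you is 4.8/1.2 = 4. A line 28 cm above the base would mean a subjective eye height of 112 cm. Divide that person's critical width for that floor by this value.

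Publish both ratios with confidence intervals on the paired differences. Subjective scaling isn't firmly established, and if its ratio also rises, other size cues such as floor texture may be contributing.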